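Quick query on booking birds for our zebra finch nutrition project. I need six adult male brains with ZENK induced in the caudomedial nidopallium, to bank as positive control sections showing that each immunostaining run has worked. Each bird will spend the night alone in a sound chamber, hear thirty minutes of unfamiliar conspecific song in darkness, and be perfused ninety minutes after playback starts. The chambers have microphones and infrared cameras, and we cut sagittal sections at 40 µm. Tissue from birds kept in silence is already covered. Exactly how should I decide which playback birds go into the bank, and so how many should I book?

The microphones and cameras make it tempting to screen birds on behavior, so consider what an exclusion would buy you. A male might sing or call during playback, and hearing himself could contribute to ZENK in the caudomedial nidopallium. That would matter if you were attributing expression to the stimulus. Your sections only have to contain the antigen, however, and protein induced by his own voice tests the antibody and detection reagents equally well. Darkness makes much singing unlikely anyway, and the same logic covers stray noise or arousal.

A more relevant false signal would be nonspecific staining that passes for a successful run. ZENK staining is nuclear and anatomically patterned, with neighboring field L2 largely unlabeled, and you already have silent tissue for comparison. Medial sagittal sections at 40 µm show that contrast well, so background should be easy to recognize.

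Conversely, a blank section could reflect a bird that never responded rather than a failed run. Habituation is an unlikely cause because the song is unfamiliar and follows a quiet night, while ninety minutes from onset sits comfortably within the protein peak. A bird could doze in the dark, but stillness on infrared video would not establish that, and this kind of playback ordinarily gives strong induction. A rare weak brain would also be obvious beside the others in ordinary use, and would cost you some sections without biasing the nutrition results. That does not justify killing spare birds in advance.

Book six males and bank every one that receives the playback and is perfused as planned, with no exclusions for singing, calling or movement. I am confident that your protocol will give suitable positive controls as it stands.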